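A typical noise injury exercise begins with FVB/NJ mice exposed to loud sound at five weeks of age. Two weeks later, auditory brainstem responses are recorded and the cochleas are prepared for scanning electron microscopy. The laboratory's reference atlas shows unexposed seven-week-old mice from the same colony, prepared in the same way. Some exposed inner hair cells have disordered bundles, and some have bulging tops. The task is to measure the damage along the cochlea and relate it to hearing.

A reference is suitable when it shows how the specimens would have looked without the injury. In FVB/NJ mice, a young atlas can fail that test for animals of about four months or more, whose normal inner hair cell cuticular plates may be enlarged and knobbed. That observation rests on one colony, but it is reason enough to obtain older controls and inspect the plate's interior when working at those ages.

Here the exposed mice were seven weeks old at collection, as were those in the atlas. Normal plates are regular at that age. The atlas is therefore the right standard, and ordinary surface scoring can go ahead.

1. Choose cochlear positions corresponding to the frequencies tested, and locate the same positions in the atlas.

2. Photograph the inner hair cell row at the magnification and viewing angle used for the reference. Exclude areas torn during dissection.

3. Fix the criteria before counting. Call a plate abnormal when its area or contour falls outside the unexposed range, noting enlargement and protrusions separately. Call a bundle abnormal when its stereocilia are fused or disarrayed.

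4. Code the exposed and reference images, mix them, and score them without knowing their origin. Tally missing cells separately.

5. For each animal and position, divide the number of cells with abnormal plates by the number examined. Repeat for bundles. Compare groups with the mouse as the unit of replication.

6. Plot each fraction against the loss of response amplitude at the matching frequency. Keep the two plots apart, since plate shape and bundle condition need not have the same relationship to hearing.

An excess of bulging plates over the unexposed level can be reported as damage associated with the noise. No additional age group is needed, and there is no need to cut sections to exclude normal aging.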